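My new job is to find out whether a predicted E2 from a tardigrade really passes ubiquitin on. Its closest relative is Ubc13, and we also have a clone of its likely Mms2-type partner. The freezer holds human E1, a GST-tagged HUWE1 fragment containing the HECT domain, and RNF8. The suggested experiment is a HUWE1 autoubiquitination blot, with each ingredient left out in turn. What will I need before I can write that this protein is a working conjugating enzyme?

The suggested blot could only tell me that the reaction needs something in my E2 tube. Truncated HUWE1 can build polyubiquitin with a variant that has no catalytic cysteine, while the lane without E2 stays empty. That rests on little evidence, with Leishmania E1 and UEV1, and the cause is unsettled. My proteins may behave differently, but omission lanes wouldn't tell me.

I'll begin with charging, mixing 300 nM E1, 2.5 µM E2, 20 µM ubiquitin and 5 mM ATP in magnesium-containing buffer for up to ten minutes at room temperature. The ligase stays out, and so does the partner, which can deplete the thioester band. I'll split the sample and reduce half. An upshifted E2 band seen only in the unreduced half establishes loading, though not onward transfer. If there is no band, I'll try a different E1.

The comparison that matters most costs one more purification. I'll change the catalytic cysteine to alanine, purify that protein separately and check that it is folded. It goes beside the wild type at the same concentration, with the no-E2 lane retained.

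Next comes RNF8 as a RING cross-check, using 100 nM E1, 2.5 µM E2, 1 µM ligase, 100 µM ubiquitin and 5 mM ATP for one hour at 30 °C. I'll run both ligases with and without the partner, since human Ubc13 relies on its partner for K63 chains. I must also look for single ubiquitin additions and free chains, down to di-ubiquitin. Even an empty lane could mean that the E2 needs a primed substrate or another ligase.

If the mutant smears too, I'll hold the claim and first try fresh preparations or full-length ligase, or follow discharge of purified, charged E2 without E1. If the wild type loads and makes product while the mutant makes none, I'll write that it transfers ubiquitin.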